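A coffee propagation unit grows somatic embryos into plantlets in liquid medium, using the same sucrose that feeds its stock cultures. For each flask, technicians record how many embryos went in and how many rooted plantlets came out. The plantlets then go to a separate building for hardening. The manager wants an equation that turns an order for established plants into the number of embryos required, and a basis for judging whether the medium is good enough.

Every established plant has passed through two filters, conversion and hardening, and the conversion medium affects both.

Start with N embryos. If a fraction c converts, there are Nc plantlets. If a fraction s of those survives, there are Ncs plants. The yield is therefore Y = cs, and a target T requires N = T/(cs).

Flask counts measure only c. Ranking media by them assumes that s is constant, yet the conversion sugar can shape the roots on which survival depends. In black pepper, most embryos convert on either sucrose or glucose, but expect only about half of the weakly rooted sucrose plantlets to establish, against nearly all on glucose. That evidence is limited, and coffee may prefer another sugar.

Both terms must therefore be measured. Leaving multiplication unchanged, convert embryos in at least three flasks each of 3% sucrose and 3% glucose. Record taproot thickness, branching and glassiness, harden all plantlets alike, and count survivors. Adopt the sugar with the larger cs and use that value in the equation.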